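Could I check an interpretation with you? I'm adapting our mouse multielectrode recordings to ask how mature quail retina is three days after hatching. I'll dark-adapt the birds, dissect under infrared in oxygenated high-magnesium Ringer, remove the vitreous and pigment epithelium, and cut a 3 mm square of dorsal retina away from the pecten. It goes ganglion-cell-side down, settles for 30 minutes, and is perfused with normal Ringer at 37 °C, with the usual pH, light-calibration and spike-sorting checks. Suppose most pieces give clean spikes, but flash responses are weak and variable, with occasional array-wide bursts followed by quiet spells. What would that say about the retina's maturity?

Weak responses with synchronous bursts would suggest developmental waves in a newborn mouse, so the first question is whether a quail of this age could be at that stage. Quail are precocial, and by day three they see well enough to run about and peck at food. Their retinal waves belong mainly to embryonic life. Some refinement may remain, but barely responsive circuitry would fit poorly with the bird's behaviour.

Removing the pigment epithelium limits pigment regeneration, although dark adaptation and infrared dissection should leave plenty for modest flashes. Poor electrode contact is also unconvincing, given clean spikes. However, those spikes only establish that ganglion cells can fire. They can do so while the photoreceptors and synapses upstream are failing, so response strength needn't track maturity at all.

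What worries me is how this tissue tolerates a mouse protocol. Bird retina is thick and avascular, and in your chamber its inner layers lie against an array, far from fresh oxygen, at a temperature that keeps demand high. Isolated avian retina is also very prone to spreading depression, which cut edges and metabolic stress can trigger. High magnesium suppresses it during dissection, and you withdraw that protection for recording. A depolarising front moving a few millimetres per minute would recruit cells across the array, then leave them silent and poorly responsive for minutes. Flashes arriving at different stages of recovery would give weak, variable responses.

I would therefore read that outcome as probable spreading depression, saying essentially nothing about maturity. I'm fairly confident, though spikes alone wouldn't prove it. Since one damaged spot could silence the entire piece, is a square a safe thing to cut? I would change it to a rounded outline, taken from retina that has never folded, and record orientation with a sketch instead of a notch. That choice rests on what has been observed experimentally in chick retina, and it doesn't follow from theory: corners tend to launch these waves even with magnesium raised. The evidence is informal, though quail plausibly share the risk.

Accept a smaller piece to get a smooth edge. Before collecting the series, check a few rounded pieces for travelling fronts under infrared and for steady responses to repeated flashes. Once they are stable, their responses can speak to maturity.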